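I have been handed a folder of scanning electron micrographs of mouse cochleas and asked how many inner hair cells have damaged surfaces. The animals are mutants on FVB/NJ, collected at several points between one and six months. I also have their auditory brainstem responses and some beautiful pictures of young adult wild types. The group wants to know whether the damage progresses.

My first instinct is to count everything that differs from those young wild types. But normal FVB/NJ cuticular plates can enlarge and grow a small knob by about four months, so I could draw a convincing progression curve from age alone. Good hearing would not guarantee an unchanged surface either.

Above all, then, I need wild types at every age, matched for background and cochlear position. The evidence for this change comes from one colony, and these controls will show whether ours shares it. I will record apical area and knobs separately at one viewing angle, then set criteria that spare most controls.

Doubtful bulges need radial sections for transmission electron microscopy. A dense, homogeneous plate fits normal aging, whereas a broken or displaced one indicates pathology. I can cross-check by confocal imaging for central gaps in actin and spectrin occupied by microtubules, once I confirm that older controls lack them.

Finally, I will divide affected cells by cells examined, separately for plates and bundles, and plot each fraction against response amplitude loss at the corresponding frequency.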